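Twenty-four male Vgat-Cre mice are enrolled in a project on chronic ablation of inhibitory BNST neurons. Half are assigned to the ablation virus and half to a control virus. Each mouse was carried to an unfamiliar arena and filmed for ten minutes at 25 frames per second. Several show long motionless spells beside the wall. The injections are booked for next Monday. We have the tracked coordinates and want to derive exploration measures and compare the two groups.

A tracker records position without recording why an animal stops. Measured immobility is therefore a sum over every state that keeps a mouse still:

Immobile time = resting time + defensive freezing time + time immobilized by other causes.

One to two months after BNST inhibitory neurons are destroyed, the last term can include seizures and postictal suppression, possibly provoked by the new arena. Coordinates cannot separate those states, and synchronized video and EEG are then needed during testing. These mice, however, have not yet been injected. Their neurons are intact, so there is no lesion-induced epilepsy to account for, and the ordinary derivation applies.

1. Ten minutes at 25 frames per second gives 15,000 frames, each lasting 0.04 seconds. Convert pixels to centimeters, discard tracking failures and smooth all tracks identically, since jitter adds false movement.
2. Displacement between consecutive valid frames is d = √(Δx² + Δy²). Summing d gives distance traveled, and d/0.04 gives speed in centimeters per second.
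3. Stillness is sustained low speed. Fix a rule before looking at group labels, such as less than 2 cm/s for at least two seconds, and check it against a few clips. Add up the qualifying bouts.
4. Every frame represents equal time, so center occupancy is the number of valid frames in a predefined central zone divided by all valid frames. Read it alongside distance, since a mouse that moves little has fewer chances to enter.
5. Frames from one mouse are dependent, so reduce each measure to one value per animal. The difference between group means has standard error √(s₁²/12 + s₂²/12), where s₁ and s₂ are the group standard deviations. Report it with a Welch confidence interval.

Keep the spells beside the wall in the data as ordinary baseline behavior. Save each animal's values as covariates for the analysis after surgery.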